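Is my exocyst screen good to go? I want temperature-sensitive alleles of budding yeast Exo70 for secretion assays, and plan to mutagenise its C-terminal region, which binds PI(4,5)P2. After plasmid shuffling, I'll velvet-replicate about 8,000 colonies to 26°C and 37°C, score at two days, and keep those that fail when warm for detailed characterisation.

Best answer. You are giving one extreme condition the final say over what gets kept. A strong stress can set off responses that cover for a defect, so some mutants may look worse under a weaker one.

In your case, heat raises the level of a lipid that your target binds. With the scaffold Boi1, mutations near the lipid pocket can block growth at 35°C while permitting it at 37°C, possibly through that extra PI(4,5)P2. Whether Exo70 has such alleles is an open question, but your screen would bin them unnoticed.

Add a 35°C replica now, because later characterisation only sees what you saved. Keep 37°C too, as 35°C isn't known to be best for your gene. Pick colonies that grow at 26°C and fail on either warm plate, then spot them with wild type at 26, 30, 35 and 37°C. Repeat any reversal, and assay secretion where each grows worst.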